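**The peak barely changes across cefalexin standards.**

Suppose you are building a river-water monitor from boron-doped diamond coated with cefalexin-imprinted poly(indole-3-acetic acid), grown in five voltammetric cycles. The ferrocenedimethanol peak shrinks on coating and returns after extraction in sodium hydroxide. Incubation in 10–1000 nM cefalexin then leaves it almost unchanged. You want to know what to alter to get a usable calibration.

Flat data like these arise when the extracted film scarcely hinders the probe. With its template in place, this coating suppresses ferrocenedimethanol, hexaammineruthenium and ferricyanide. Without it, only ferricyanide is clearly hindered, and the other two show little or no response to rebinding. Your readings therefore do not mean that imprinting has failed. Switch to ferricyanide, however unsuitable an anion may seem for an acidic polymer.

1. Grow new films with five cycles in 1 mM indole-3-acetic acid and 0.5 mM cefalexin in 20 mM phosphate, pH 7.2–7.4. On diamond, scan from −1.6 to +1.6 V versus Ag/AgCl at 100 mV/s. Make non-imprinted controls by leaving out cefalexin.
2. Prepare a fresh film for every measurement, as re-extracted films are unreliable.
3. Extract at room temperature for 30 minutes in 2 mL of stirred 0.1 M NaOH. Shorter treatments and a full hour both work less well. Rinse with 10 mL of ultrapure water between steps.
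4. Record the starting peak, I₀, in 10 mM ferricyanide in 20 mM phosphate. Use differential pulse voltammetry from +0.55 to −0.30 V, with −100 mV, 50 ms pulses at 20 mV/s.
5. Incubate for 30 minutes in 2 mL of stirred aqueous standard at room temperature. Rinse, then record the peak again to obtain I.
6. Calculate S = (I₀ − I)/I₀ and plot it against log concentration over 10–1000 nM for both kinds of film.

Across this range, expect imprinted films to lose roughly a quarter to two-thirds of their peak, and non-imprinted films roughly a tenth to a third. A big drop alone does not demonstrate specific binding, so compare the slopes. They are about threefold apart on diamond but nearly equal on glassy carbon. Stay with diamond, and recalibrate in ferricyanide with the non-imprinted series alongside.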